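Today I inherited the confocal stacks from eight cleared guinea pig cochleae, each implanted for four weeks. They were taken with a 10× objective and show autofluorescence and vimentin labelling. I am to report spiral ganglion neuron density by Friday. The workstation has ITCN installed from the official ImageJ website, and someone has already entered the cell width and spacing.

Before running anything, I need to look for a threshold field. The ImageJ website's version reportedly has none and runs at 0.0, probably accepting faint intensity peaks as cells. Even with the correct width and spacing, I would get about 1.6 times a hand count.

I will install the UC Santa Barbara version and set its threshold to 0.1. After converting a 17 µm cell diameter to our pixels and checking the minimum distance, I will outline Rosenthal's canal in about five mid-modiolar sections per region, skipping those shadowed by the electrode. Density is 10,000 × count / area in µm².

If I cannot get that version, multiplying the counts made at 0.0 by 0.63 will give me a rough whole-cochlea estimate. That factor rests on little evidence, so I will also count identical areas from every turn blind by hand and prefer my own ratio of manual to automated totals. Friday's report must state the download source, the threshold and any correction.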